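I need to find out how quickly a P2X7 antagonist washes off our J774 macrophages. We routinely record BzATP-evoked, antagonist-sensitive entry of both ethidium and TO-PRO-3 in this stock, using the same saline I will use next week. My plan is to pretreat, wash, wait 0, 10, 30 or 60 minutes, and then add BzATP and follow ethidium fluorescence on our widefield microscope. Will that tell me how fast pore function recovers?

Yes, go ahead with ethidium alone. Extra evidence is needed when nobody knows whether the cells can form the large pore, because a more restricted permeability can let ethidium through while excluding larger cations. Your macrophages already admit TO-PRO-3 in an antagonist-sensitive way in this saline, so that question is settled well enough for a washout experiment.

For each waiting time, prepare antagonist-pretreated wells and mock-pretreated wells, and wash them identically. Include unstimulated wells for background, and keep the antagonist on another set throughout to show the block without washout. Hold temperature, pH, dye concentration and BzATP concentration constant.

Record a baseline, add the agonist, and measure the slope of the early, roughly linear rise in fluorescence. Avoid relying on the plateau, where partly and fully recovered cells may look alike. Subtract the unstimulated slope from each value, then calculate percent recovery as 100 times the washout slope divided by the matching mock slope. Plot recovery against waiting time, and repeat on separate days to see how much it varies.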